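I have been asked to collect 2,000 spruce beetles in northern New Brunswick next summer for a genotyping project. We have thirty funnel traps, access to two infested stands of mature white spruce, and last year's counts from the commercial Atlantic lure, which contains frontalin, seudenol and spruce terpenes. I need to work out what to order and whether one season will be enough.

Trap counts arise from beetles answering a scent, so last year's numbers reflect the bait as well as abundance. Pheromones vary geographically, and even a regional lure can be mismatched. I should start from what eastern beetles emit, which points to MCOL and seudenol, plus spruce terpenes, without frontalin. I can expect several times the catch, though the evidence covers few sites. I'll compare it with the Atlantic lure in randomized blocks, holding terpenes constant. Including the eastern blend with frontalin added will tell me whether the omission itself helps.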